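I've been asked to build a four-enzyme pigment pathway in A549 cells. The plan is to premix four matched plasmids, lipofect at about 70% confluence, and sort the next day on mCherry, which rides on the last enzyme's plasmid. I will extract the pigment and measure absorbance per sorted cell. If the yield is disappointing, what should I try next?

Before changing enzymes, I should ask whether my label really defines the population. When a marker is trusted to report more than it does, unlike cells get pooled and differences fade. After a mouse heart attack, an activation reporter probably lags behind its protein, and many activated fibroblasts get sorted as negative.

My error would be in the positive tube. Red cells missing an upstream enzyme would count as producers, so I'd underrate the pathway and perhaps abandon it.

Only about a third of expressing A549 cells show all four lipofected plasmids. Nobody knows why, since uptake can run to thousands of copies. Raising the dose is tempting, but it increases toxicity without improving co-expression. So my next step is four distinguishable reporters, one per plasmid, avoiding any pigment fluorescence. I'll prepare single-plasmid samples for unmixing and four leave-one-out transfections for thresholds. Then I'll sort live singlets positive for all four, and compare their yield with that of the partial cells.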